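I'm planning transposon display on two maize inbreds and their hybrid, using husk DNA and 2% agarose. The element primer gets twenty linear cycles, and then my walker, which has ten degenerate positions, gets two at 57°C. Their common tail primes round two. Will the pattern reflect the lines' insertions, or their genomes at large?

That turns on an asymmetry: one sort of product takes a single lucky event to make, and the other takes two. If luck is rare and attempts are limited, being lucky twice is rare enough to offset a huge numerical lead.

The genome at large has that lead, but it needs a walker to prime in each direction. Strands extended from your element need just one. This probably explains why anonymous fragments contribute so little, and why reading your gel as a random fingerprint would undersell it.

You can expect sharp bands to represent insertion junctions, with both parents' bands appearing in the hybrid, though some insertions may go unseen. Take each primer singly through round one for all three DNAs, and reamplify alongside the complete reactions. Those controls should show no more than a haze. Should the walker produce bands by itself, remove a 57°C cycle, and never go beyond five in pursuit of brighter lanes.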